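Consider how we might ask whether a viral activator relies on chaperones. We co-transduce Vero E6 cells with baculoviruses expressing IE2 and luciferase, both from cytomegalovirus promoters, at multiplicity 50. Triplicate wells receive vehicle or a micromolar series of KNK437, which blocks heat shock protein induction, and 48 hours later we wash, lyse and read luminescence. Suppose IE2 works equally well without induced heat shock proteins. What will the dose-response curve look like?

Let's trace what produces the light. Baculovirus enters the Vero cells without replicating, the cytomegalovirus promoters drive both genes, and IE2 boosts luciferase transcription. We have assumed that IE2 doesn't need induced heat shock proteins, so a falling curve would require KNK437 to act elsewhere in that chain.

Could two days of drug depress expression generally? Cell loss or weaker transcription would lower our unnormalized signal, and reduced IE2 production could compound the drop. To mimic real chaperone dependence, though, we would need a substantial loss across the working range. KNK437 suppresses stress-induced heat shock gene expression fairly selectively and is commonly tolerated at tens of micromolar, while the cytomegalovirus promoter doesn't rely on heat shock factor. Some decline around 100 μM or above is plausible over 48 hours, but a broad collapse is unlikely.

We might also wonder about luciferase itself, which uses chaperones to fold. However, constitutive Hsc70 and Hsp90 remain available, and we aren't heating the cells, so blocking induction should cost little active enzyme.

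We therefore expect an essentially flat curve, staying near the IE2-enhanced vehicle level, perhaps with a modest dip at the highest doses. Running the same series on luciferase-only wells, with matched total virus and a viability reading, would identify such a dip as nonspecific, because the fold activation by IE2 should stay roughly constant.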